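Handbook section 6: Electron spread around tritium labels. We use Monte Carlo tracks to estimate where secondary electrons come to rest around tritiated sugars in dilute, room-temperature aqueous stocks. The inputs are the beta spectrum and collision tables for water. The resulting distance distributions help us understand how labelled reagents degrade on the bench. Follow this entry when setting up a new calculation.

1. Load liquid-derived elastic mean free paths. Ice values, even applied isotropically, scatter too little and exaggerate distances, particularly under 20 eV. Rescaling leaves some energies wrong.
2. Compute σ_el = 1/(nλ_el), using 33.4 molecules per nm³, to set collision probabilities.
3. Sample the accompanying angular distributions, because treating these total cross sections as isotropic overstates deflection.
4. Verify both photoinjection distances (under 2.5 eV) and radiolysis separations (7–8 nm root-mean-square at 8–14 eV), since faulty models can pass one test. Other groups report mixed outcomes, so record your own checks.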